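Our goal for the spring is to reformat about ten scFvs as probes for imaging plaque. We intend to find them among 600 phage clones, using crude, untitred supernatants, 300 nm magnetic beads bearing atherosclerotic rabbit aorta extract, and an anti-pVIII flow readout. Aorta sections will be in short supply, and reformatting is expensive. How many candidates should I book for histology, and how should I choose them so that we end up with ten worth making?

Book about twenty distinct candidates. With the screen below, expect somewhat over half of the hits to stain atheroma sections, which should give you roughly your ten.

That budget depends on keeping heavy phage producers from posing as binders. The tempting move is to spin the beads out of the supernatant before adding anti-pVIII. An early spin, however, makes background higher and more erratic between 10^9 and 10^10 pfu/mL. The signal comes from the particles themselves and requires no scFv, so you could spend sections on clones whose only merit is yield. If the antibody goes in before any spin or wash, background remains low and even from 10^8 to 10^10 pfu/mL. The reason is unsettled, although phage may get caught among clumped beads during an early spin.

1. Combine 40 µL of beads, carrying about 200 ng of protein, with 100 µL of each supernatant.
2. Set up matching wells of phage without scFv at 10^8, 10^9 and 10^10 pfu/mL, and a known binder at the same titres. Incubate everything overnight at 4°C.
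3. Remove nothing. Add mouse anti-pVIII to 1 µg/mL and incubate for one hour at room temperature. This is the step that protects your shortlist.
4. Centrifuge at 8,000 × g for 10 minutes and wash once in PBS.
5. Stain with Alexa 488 anti-mouse antibody at 3.75 µg/mL and acquire 10,000 events per well.
6. Divide each clone's geometric mean fluorescence by the average for the scFv-free controls. Count a ratio of two or more as a hit.
7. Look at the known binder. If its ratio to the control drops at high titre, try titrating the anti-pVIII first.
8. Titre and sequence the hits, and set duplicates aside.

Some negative clones will stain tissue faintly, so keep the master plates frozen. Send twenty unique hits to histology, and reformat the ten or so that stain plaque most convincingly.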